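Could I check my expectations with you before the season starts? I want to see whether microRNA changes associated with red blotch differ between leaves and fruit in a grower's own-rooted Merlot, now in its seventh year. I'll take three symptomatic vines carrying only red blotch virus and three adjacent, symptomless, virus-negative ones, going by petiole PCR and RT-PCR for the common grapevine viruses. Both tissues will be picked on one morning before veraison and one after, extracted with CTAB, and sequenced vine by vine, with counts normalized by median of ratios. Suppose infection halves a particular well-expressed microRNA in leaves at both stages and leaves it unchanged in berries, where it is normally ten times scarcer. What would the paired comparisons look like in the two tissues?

Let's follow the microRNA from the vine onward. We could start with a control carrying undetected red blotch, which would shrink the contrast. But these vines are established, symptomless and PCR-negative, so a hidden infection strong enough to mimic disease is unlikely. An unscreened virus would have to track infection status and affect this same microRNA. We can check the reads for both.

Next comes CTAB extraction. If we finish with lithium chloride, much of the small RNA stays in the supernatant, so we should precipitate with alcohol. Otherwise, tissue-specific recovery and adapter ligation bias largely cancel, because we compare the same sequence within the same tissue.

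Finally, we count. Tenfold scarcity matters if it leaves a handful of reads, but a well-expressed leaf microRNA should still give hundreds in berries. Median of ratios holds provided most microRNAs are unchanged, and we can normalize each tissue separately.

So we expect infected-to-control ratios near 0.5 in leaves (log2 of −1) and near 1 in berries (log2 of 0), at both stages. Illustratively, that is 2,000 falling to 1,000 in leaves, against 200 and 200 in berries, with somewhat noisier berry estimates. We test that difference as an infection-by-tissue interaction.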